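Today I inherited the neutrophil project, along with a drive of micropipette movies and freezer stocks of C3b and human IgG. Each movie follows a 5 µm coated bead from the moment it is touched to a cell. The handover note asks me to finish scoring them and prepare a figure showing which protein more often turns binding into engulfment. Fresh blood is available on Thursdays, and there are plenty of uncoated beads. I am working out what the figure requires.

These movies come about because an operator picks a cell, holds it by suction and presses a bead against it. That contact may be longer and firmer than a chance collision. Cells treated this way readily engulf both coatings, while freely suspended cells internalize most of their bound IgG beads and leave many C3b beads out. I cannot say that pressing causes the difference, but I could score every movie perfectly and still draw a false tie. I will use them for speed and tension only.

For the figure, I need to let binding happen freely and ask how much bead fluorescence is protected inside cells.

Before Thursday, I will bond an Atto647 oligonucleotide covalently to the beads, add FITC to follow total association, and make IgG, C3b and unopsonized sets. The opsonin densities must match, and I must titrate them below the plateau or I will lose the difference again.

I will shake some ten beads per cell at 37°C in serum-free medium, beginning within the 10–25 minute range. Then everything goes on ice, and each tube becomes two. One gets buffer, and the other gets the complementary strand with BlackBerry Quencher, 1 µM final. Ten minutes later I will fix the chilled pair.

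At the cytometer I will collect free beads alongside cells and gate each separately. Quenched over unquenched bead signal gives me r, which ought to be tiny. The background-subtracted Atto647 means of all neutrophils give me Q with quencher and U without. I will plot (Q/U − r)/(1 − r), paired by donor, noting my assumption that engulfment does not change brightness. Percent positive would mislead me, since one swallowed bead masks any number outside.

I also want confocal images of bead location, plus separate adhesion and spreading counts after 30 minutes on density-matched coverslips, with nonresponders included. Before setting any of this beside the movies, I must match their bead size, temperature, antibody source and isolation procedure.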